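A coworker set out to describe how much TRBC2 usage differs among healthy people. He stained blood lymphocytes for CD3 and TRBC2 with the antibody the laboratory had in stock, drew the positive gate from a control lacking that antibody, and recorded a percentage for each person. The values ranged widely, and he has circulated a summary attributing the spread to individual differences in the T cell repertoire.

The spread cannot be assigned to biology until the stain is shown to find nearly all TRBC2+ cells. Some clones, including SAM.2, can leave a sizable, donor-dependent share among the negatives. His control only shows where background ends. Findings on these reagents are mixed across laboratories, so he needs to test his own.

He should stain several donors with anti-TRBC2 and directly labeled JOVI.1 (anti-TRBC1) together, ruling out antibody interference and secondary cross-reactivity, and gate viable CD3+TCRγδ− singlets. A sound stain produces two separate clouds, with only a few percent of cells outside them. If it passes, he can report TRBC2+ events over the whole gate.

Plentiful double negatives beside a sharp TRBC1 population point to undercounting and call for another reagent, such as JX1.1. Restricting the denominator to single positives would still give a low answer.

Without a validated reagent, he may report the TRBC1-negative percentage of that gate as inferred usage, provided the cells are healthy, unstimulated and split into two clean peaks. Patient samples need both stains, since tumors may lack both chains and TRBC1 alone can show misleading dim subsets.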